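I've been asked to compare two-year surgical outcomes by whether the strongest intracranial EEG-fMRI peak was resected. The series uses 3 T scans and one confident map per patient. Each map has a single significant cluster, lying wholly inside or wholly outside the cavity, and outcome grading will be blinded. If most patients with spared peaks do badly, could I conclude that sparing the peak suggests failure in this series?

One rate for a whole group makes me ask whether unlike members are diluting each other. In the rubber hand illusion, averaging a rating that changes, ownership, with one that barely does, felt touch, can obscure the effect.

For these maps, the diluting members would be patients whose peak stayed while some other activation was removed. They can do well, making a complete miss look less ominous. Evidence across labs is mixed, so that needs checking wherever such patients occur.

Here they can't occur. There are no secondary clusters to remove and no partial overlaps, so every spared peak already means that no significant cluster was resected. I can draw the conclusion, provided the groups differ convincingly. I'll run the ordinary two-by-two Fisher's test and report the predictive value with its interval.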